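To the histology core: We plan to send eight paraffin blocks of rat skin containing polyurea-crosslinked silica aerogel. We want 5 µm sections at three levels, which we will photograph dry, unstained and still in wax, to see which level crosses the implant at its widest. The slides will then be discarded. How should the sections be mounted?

Reply: A stiff slice resting on glass makes us ask what it must withstand afterwards. Poorly anchored material can stay put during preparation and then float away when liquids are exchanged over it. This aerogel readily does so early in staining on poly-L-lysine, silane and Superfrost slides, leaving a gap, which is why H&E work calls for egg albumin.

Your sections never enter those baths, and the material survives paraffin processing and cutting. We will therefore use our ordinary Superfrost slides. We will cut the three levels, mount and dry the sections as usual, and return them in wax, labelled by depth and ready to photograph.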